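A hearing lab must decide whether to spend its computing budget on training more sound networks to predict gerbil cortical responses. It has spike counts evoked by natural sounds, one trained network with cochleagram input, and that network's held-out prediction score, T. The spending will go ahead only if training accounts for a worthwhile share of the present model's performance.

Spikes depend on the sound, and a readout can use only the sound information its features retain. Let L be the score from the cochleagram alone, with identical regression and lags. Default initialization usually preserves most input information, so verify that early untrained layers score near L. Call the default-initialized network's score, averaged over seeds, R.

Permuting trained weights can discard information, giving a lower score, S. Adding and subtracting R gives

T − S = (T − R) + (R − S).

The last term reflects only the choice of control. Base the budget on T − R.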